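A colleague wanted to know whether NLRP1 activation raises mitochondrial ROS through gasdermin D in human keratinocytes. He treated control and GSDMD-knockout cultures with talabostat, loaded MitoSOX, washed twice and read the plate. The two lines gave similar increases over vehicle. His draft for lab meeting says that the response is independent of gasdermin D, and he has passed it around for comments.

Comparing washed wells directly is standard, but it assumes that both lines keep the same number of cells. Control keratinocytes can rupture after NLRP1 activation, so a depleted layer of bright cells may read the same as a fuller layer of dim knockouts. His claim does not yet follow.

He should repeat the vehicle and talabostat treatments with and without 5 mM glycine, present from an hour beforehand through the final read. Because glycine restrains rupture without closing gasdermin pores, it preserves the very activity he is testing.

The deciding control is lactate dehydrogenase release, sampled before staining. With glycine, control cells should release about as little as knockouts. Otherwise he needs a shorter or milder treatment. SYTOX is no substitute, as it passes through the pores. The approach rests on sparse macrophage evidence, so he must establish protection in keratinocytes and count cells for losses from apoptosis or detachment.

He can then compare fold changes over matching vehicle wells. Higher control signal appearing with glycine would support a gasdermin D contribution, while continued equality with matched lysis would strengthen his draft.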